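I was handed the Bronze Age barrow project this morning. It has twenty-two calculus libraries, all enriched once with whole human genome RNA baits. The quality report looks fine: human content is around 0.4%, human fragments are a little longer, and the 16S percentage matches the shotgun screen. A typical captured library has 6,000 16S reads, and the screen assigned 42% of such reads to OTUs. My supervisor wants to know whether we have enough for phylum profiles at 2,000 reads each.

I should plan on half the shotgun assignment rate and warn that we are probably short. My estimate is captured 16S reads × shotgun rate × the fraction of that rate retained after capture. That makes 6,000 × 0.42 × 0.5 = 1,260, where simply reusing the screen would promise 2,520.

Nothing in the quality report rules this out. Reads can align to a 16S database as often as before and still fail OTU picking, even when human DNA is scarce and its fragments have lengthened. Why this happens is unsettled.

The halving has only narrow support, so I will put several matched shotgun and captured files through one pipeline and divide the captured assignment rate by the shotgun rate. If 0.5 holds, I need about 9,500 16S reads per library. I will look at duplication before requesting a top-up, and search the rejects for host matches, low complexity, and chimeras.

Then I will rarefy on assigned counts. I expect the phylum picture to survive, although genera and diversity would need their own checks.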